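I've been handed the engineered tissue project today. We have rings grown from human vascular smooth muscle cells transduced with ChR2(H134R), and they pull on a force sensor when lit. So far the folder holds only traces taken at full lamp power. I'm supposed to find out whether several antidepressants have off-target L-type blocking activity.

First I need a contraction that depends on those channels. Full power could hide a blocker, since strongly lit ChR2 seems to let in enough calcium by itself. It can alkalinize cells too. I'll sweep intensity twice, once in vehicle and once in saturating nifedipine, and divide blocked tension by control tension at each step. I'll use a setting where that ratio stays under 0.05, accepting the weaker pull. Mouse artery limits may not transfer to these rings, so I'll also check intracellular pH at that setting.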